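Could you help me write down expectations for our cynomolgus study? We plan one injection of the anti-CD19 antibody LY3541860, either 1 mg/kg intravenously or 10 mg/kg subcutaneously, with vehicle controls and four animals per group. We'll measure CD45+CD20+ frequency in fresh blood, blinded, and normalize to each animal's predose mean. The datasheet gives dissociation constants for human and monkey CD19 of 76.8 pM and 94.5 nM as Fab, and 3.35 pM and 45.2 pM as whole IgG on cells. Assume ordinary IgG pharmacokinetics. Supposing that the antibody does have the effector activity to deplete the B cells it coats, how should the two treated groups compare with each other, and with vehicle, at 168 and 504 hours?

The main concern is that weaker binding to monkey CD19 could leave too little antibody on the cells, especially late after the low dose. The Fab binds about 1,200-fold more weakly, but whole IgG can bind cells with both arms, so the relevant constant is 45.2 pM.

With ordinary kinetics, 1 mg/kg intravenously should give roughly 50 nM at 168 hours and 20 nM at 504 hours. The subcutaneous dose, absorbed over a few days, should give roughly five to ten times more. Even the lowest concentration is about 400 times the cellular constant, so exposure would have to fall a hundredfold short before occupancy dropped to about 80%.

Target-mediated clearance is unlikely to close that gap. A rough 10¹⁰ B cells per kilogram, each with 20,000 CD19 molecules, provide 0.3 nmol/kg of target against 6.7 nmol/kg of antibody, and depletion would shrink that sink.

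Given the assumed effector activity, both treated groups should show marked, broadly similar depletion of CD45+CD20+ cells at 168 hours and remain well below baseline at 504 hours, while vehicle animals fluctuate around 100% of predose. The higher dose may act somewhat more deeply or durably, but a tenfold difference is not expected.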